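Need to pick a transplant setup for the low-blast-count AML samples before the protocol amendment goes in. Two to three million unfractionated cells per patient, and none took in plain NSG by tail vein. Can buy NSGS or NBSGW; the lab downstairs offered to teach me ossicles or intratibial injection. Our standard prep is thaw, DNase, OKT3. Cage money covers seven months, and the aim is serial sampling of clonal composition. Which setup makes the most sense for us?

I'd use NBSGW with intratibial injection, and replace the OKT3 incubation with magnetic CD3 depletion. NBSGW needs no irradiation and suits long experiments, while injecting into bone spares scarce cells the losses of homing.

Changing the prep matters because low-blast samples can be rich in T cells. OKT3 coating relies on clearance in the mouse, which may be less dependable after injection into bone or an ossicle, and graft-versus-host disease can then arrive before a slow AML establishes. If OKT3 stays your only T cell control, use the tail vein. This route effect varies between labs, so check CD3 in your first mice.

- Thaw with DNase, deplete, and save about 100,000 cells for baseline sequencing.
- Split the rest among three or four females aged 6 to 8 weeks, at roughly 300,000 to 500,000 cells in 10 to 20 µL. Practice with dye on cadavers first.
- Bleed monthly for human CD45, CD33, CD19 and CD3. Aspirate femoral marrow around weeks 12 and 20, then harvest by week 28, keeping the injected tibia separate.
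- Confirm patient mutations in each graft, since residual normal stem cells also engraft.

NSGS is my fallback if take remains poor, though its cytokines can skew clones and cause inflammatory disease in long runs. Ossicles may rescue niche-dependent samples and can be seeded by tail vein without irradiation, but the four to eight weeks to form them would eat into your cage budget.

List both strains, both routes, marrow aspiration with analgesia, and systemic OKT3 in the amendment so you won't need another.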